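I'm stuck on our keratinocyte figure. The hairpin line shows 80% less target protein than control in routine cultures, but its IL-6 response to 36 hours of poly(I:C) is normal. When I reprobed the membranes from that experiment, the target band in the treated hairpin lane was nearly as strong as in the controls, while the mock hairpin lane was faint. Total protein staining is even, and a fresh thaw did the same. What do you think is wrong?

Your knockdown is being lost during poly(I:C) treatment, so the normal IL-6 doesn't show that the target is dispensable.

If treated controls match mock controls, I'd suspect that the antiviral response is repressing the hairpin's promoter (especially CMV) or impairing RNAi. If controls rise too, induction may be outrunning the hairpin. Less likely, poly(I:C) is stabilizing the protein or killing the best-silenced cells.

Measure target RNA, protein and viability in both lines at 0, 6, 12 and 36 hours, plus the vector's marker transcript if it shares the hairpin's promoter. Falling marker suggests changing promoter, while protein returning without RNA suggests stabilization.

Collect IL-6 at 6 hours too, when knockdown may still hold. For the 36 hour figure, I'd use CRISPR knockout pools with two guides.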